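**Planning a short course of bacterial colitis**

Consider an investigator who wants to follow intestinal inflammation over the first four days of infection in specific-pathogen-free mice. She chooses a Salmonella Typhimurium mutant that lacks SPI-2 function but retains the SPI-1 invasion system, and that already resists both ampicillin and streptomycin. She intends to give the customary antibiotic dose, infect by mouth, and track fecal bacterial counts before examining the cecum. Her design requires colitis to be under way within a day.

The pretreatment largely decides whether she meets that requirement. Streptomycin, the customary drug, can support dense growth of such a mutant with scarcely any early colitis. Ampicillin yields about a hundredfold more fecal lipocalin-2, an inflammation marker, on day one, together with greater cecal pathology and more even colonization through day four.

The initial difference depends on the resident microbiota. If, as seems likely, ampicillin acts partly through greater early SPI-1 expression, that would help explain why merely possessing the invasion genes is not enough.

Each mouse receives one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU of the resistant strain. All compared groups receive the same drug. Because counts cannot demonstrate colitis, lipocalin-2 is measured immediately before infection and again with the day-one counts. Typical day-one values are 10^9 CFU/g and 10,000 ng/g, with 200 ng/g serving as a practical threshold for inflammation.

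This investigator should therefore pretreat with ampicillin and confirm the rise in lipocalin-2 before interpreting her time course.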